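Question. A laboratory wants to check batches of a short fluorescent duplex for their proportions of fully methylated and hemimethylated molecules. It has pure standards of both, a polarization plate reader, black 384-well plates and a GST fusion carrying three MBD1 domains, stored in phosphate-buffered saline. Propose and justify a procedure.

Model answer. The detector has several linked binding sites, and must distinguish molecules of identical charge. Multiple weak electrostatic contacts can add up to tight binding that hides a small chemical difference. Here, hemimethylated duplex could polarize as strongly as fully methylated duplex, so a poor batch would look pure.

This probably explains why tandem MBD1 can show essentially no methylation preference at 150 mM NaCl, at least without competitor DNA. Begin instead with 400 mM NaCl, 1.5 µM protein and 10–20 nM duplex in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT.

Because laboratories disagree about the effect, titrate both standards to several micromolar protein across 150–400 mM salt, and adjust the conditions accordingly. Read mixtures containing 0–100% fully methylated duplex after 10–15 minutes, confirm linearity, and interpolate each batch on that line.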